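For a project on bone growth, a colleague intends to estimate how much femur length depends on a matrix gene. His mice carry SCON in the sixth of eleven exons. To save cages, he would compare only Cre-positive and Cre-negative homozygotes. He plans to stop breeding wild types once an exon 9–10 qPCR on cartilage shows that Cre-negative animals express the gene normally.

That assay cannot justify dropping the wild types. Even without Cre, the cassette's donor can join exon 7, leaving a minority of messages without the latter part of exon 6 while the 9–10 reading stays normal. The inserted donor may outcompete the native one, or that part of the exon may be poorly recognised, with very long flanking introns another possible contributor and no clear favourite among them. Such a loss could affect his controls' bones and distort the estimate.

Since laboratories' findings disagree, he should test this line directly. He needs an exon 6–7 qPCR beside the 9–10 assay in all three groups, each expressed relative to wild type as 100 × 2^(−ΔΔCt). He should also sequence all RT-PCR products from exon 5 to exons 7 and 8. After Cre, skipping can become essentially complete, and an in-frame product might retain function, so he should check the frame and the protein.

He should keep the wild types unless Cre-negative cartilage shows both normal splicing and a normal 6–7 level.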